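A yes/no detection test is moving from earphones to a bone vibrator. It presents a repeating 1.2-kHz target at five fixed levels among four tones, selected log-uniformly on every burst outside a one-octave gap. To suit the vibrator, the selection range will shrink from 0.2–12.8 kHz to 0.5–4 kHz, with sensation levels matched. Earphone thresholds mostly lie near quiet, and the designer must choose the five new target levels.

Scattering N tones over W usable octaves gives density N/W, so nearby energy grows by 10 log10(5/2), or 4 dB. However, threshold in decibels is roughly Q + E + I, representing quiet threshold, energetic masking and the cost of failed segregation. Density predicts only E. Widely scattered tones usually leave I small, whereas three-octave confinement can inflate it until masking reaches on-frequency levels. Therefore, center the five levels on a threshold measured with otherwise identical maskers within a third of an octave of the target. Failing that, shift them up about 20 dB, and pilot this tentative value.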